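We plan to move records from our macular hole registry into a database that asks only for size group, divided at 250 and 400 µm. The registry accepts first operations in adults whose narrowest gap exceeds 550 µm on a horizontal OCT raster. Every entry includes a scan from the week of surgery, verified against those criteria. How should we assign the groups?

Stale scans would be most people's first worry, but yours come from the week of surgery.

I did stop at the fact that all the sections run one way. An oval sliced across its long axis looks smaller than it is. A macular hole's minimum linear diameter belongs to its widest meridian, which is seldom horizontal, so standard rasters fall short by around 50 µm. That can leave a hole on the wrong side of a cutoff.

For a group to change, though, there must be a boundary above the reading. Yours all exceed 550 µm, and the highest boundary is 400 µm. The diameters may well be underestimates, but a wider meridian would only put each hole further into the same category. Use the existing horizontal readings and enter every hole as large, with no rescanning or correction.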